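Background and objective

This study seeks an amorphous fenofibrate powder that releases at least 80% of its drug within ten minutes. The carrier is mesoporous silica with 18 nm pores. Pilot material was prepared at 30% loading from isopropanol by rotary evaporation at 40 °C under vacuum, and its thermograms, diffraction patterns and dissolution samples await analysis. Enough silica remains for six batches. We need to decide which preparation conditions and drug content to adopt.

Evaporate at the solvent's atmospheric boiling point, and reserve vacuum for final drying. The pilot conditions can leave crystals and cost roughly twenty percentage points of release, probably because cool solution saturates before the drug is adsorbed in the pores. Temperature can matter more than solvent, so it will be settled before any reduction in loading.

1. Dissolve 2.4 g of fenofibrate in 100 mL of ethyl acetate and add 5.6 g of silica. Isopropanol tends to leave more crystals, and powder from boiling acetone keeps less well.

2. Rotate at about 50 rpm with the system vented, boiling at 77 °C until no liquid is visible. Allow up to about 30 minutes. A hot bath under vacuum is unacceptable because reduced pressure lowers the boiling temperature.

3. Dry below 10 mbar for 30 minutes and measure residual solvent. Record the drying temperature, for which no optimum is established.

4. Prepare a matching control evaporated at 40 °C under vacuum.

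5. Examine both by calorimetry and X-ray diffraction. Melting near 80 °C suggests external crystals, and melting at 60–65 °C suggests confined ones. Diffraction may find traces that calorimetry misses, even after hot processing.

6. Follow non-sink dissolution for two hours to capture precipitation, even if both powders appear amorphous. Compute f2 = 50 log10[100/√(1 + D)], where D is the mean squared difference in percent released across time points. Treat values below 50 as different profiles.

7. Using the better process, compare loadings of 20%, 25% and 30%. At this pore size, expect recrystallization during storage around 35% and crystals from the outset around 40%.

8. Store closed vials for eight weeks at 40 °C and 75% humidity, repeat the measurements, and adopt the highest loading that still meets the objective.

The supporting evidence is limited to one drug and one silica at laboratory scale. The mechanism is inferred, and this design neither separates temperature from pressure nor addresses very slow cool evaporation.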